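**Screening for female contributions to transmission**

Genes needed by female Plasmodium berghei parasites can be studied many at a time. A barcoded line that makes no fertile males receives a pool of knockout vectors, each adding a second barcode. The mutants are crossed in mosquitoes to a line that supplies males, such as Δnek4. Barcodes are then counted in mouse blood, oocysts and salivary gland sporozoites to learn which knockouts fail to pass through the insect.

Build the pool in Δhap2, and verify in a pilot cross that its barcode stays near half of the reads all the way to the salivary glands. For each replicate at each stage, calculate:

Background share = background reads / (background reads + target reads)

Provided every mutant has exactly these two barcodes, the expected value is 50%. Judge scatter against the blood replicates, and replace the female donor line if the share sinks or becomes erratic in mosquitoes.

It is tempting to accept any male-sterile line that grows normally in mice, but those properties do not test what happens after fertilization. The Δmap2 barcode holds steady at 50% in blood, yet tends to be lower and highly variable in both oocysts and sporozoites. Loss of whole oocysts would remove both barcodes equally, so the suspected explanation is poorer development of the meiotic products that inherit Δmap2. The evidence is narrow and gives no transferable figure, which is why even Δhap2 needs a pilot. Existing Δmap2 hits are provisional, and a low share need not indicate failed sequencing.

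Once the line passes, run the screen as follows.

1. Allow for a bottleneck near 20 oocysts per mosquito by using about 30 mutants and four replicates of about 50 mosquitoes. Keep mouse passages few.
2. Collect blood from day 5 after transfection, when drug selection has removed parasites lacking target barcodes. Dissect midguts around day 12 and glands on day 21 after feeding, and recheck the share.
3. Calculate frequencies among target reads only, and compare each with the corresponding blood meal. This avoids inflation by a falling background, although genetic interactions remain. Starting frequencies below about 1% are unreliable.
4. Confirm depletion of known transmission mutants, test the pool in wild-type parasites for blood-stage interactions, and validate hits with clones.

An unchanged barcode does not prove a gene dispensable, because the paternal allele can rescue expression from the zygote onward. Likewise, a mutant that copies its DNA but forms no sporozoites appears normal until the glands are sampled.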